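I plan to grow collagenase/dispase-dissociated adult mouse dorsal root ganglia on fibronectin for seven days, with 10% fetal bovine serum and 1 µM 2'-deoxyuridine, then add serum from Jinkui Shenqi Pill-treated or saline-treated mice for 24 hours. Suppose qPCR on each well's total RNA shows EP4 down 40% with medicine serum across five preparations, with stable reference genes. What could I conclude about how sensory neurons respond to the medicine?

I'll picture a satellite glial cell going into this dish. It is loosened from its neuron by the enzymes, then lands on fibronectin in 10% serum alongside Schwann cells and fibroblasts. Those are good conditions for attaching and, especially for the fibroblasts, dividing. It then meets 2'-deoxyuridine, which is an ordinary nucleoside that it can feed into thymidylate synthesis. The antimitotic used in these cultures is 5-fluoro-2'-deoxyuridine, which blocks that synthesis. As written, nothing stops the cell from dividing.

Meanwhile, the neuron has lost its axon, is regrowing neurites and cannot divide. It was already outnumbered in the ganglion, and after seven days I would roughly expect ten or more non-neuronal cells for each neuron. Its large cell body holds more RNA than theirs, but probably not enough to dominate the lysate.

Could those other cells account for a 40% fall? EP4 is not specific to neurons, and fibroblasts, glia and resident macrophages can express it. If they supplied half of the transcript, they would need an 80% reduction, and if they supplied four fifths, halving theirs would suffice with no neuronal change at all. Both are plausible. Stable reference genes would not reveal this, and five preparations would reproduce the same mixture.

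I could conclude only that medicine serum lowers EP4 mRNA in a mixed ganglion culture, probably dominated by non-neuronal cells. I could not say that sensory neurons respond. I would check whether the intended reagent was fluorodeoxyuridine, then use it at roughly 10–20 µM with uridine, ideally after enriching neurons through a BSA cushion, and confirm the composition by staining. Because some glia will survive even then, I would assign the change using EP4 in situ hybridization with a neuronal marker, or qPCR on isolated neurons.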